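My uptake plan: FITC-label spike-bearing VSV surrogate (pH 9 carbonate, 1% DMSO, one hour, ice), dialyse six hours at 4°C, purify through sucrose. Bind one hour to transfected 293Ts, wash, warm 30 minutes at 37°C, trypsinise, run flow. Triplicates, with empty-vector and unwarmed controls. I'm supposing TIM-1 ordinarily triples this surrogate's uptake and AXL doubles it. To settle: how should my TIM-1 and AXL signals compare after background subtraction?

I'll follow the fluorescein from the labelling tube to the cytometer. It first attaches to amines on the particle, so I wonder whether the dye or pH 9 could spoil entry. An hour on ice with 1% DMSO is mild treatment, however, and these receptors mainly recognise envelope phosphatidylserine, so some spike modification would matter little to uptake. Lipid amines can react too, but much of the exposed phosphatidylserine would have to be blocked to erase the effect, which is unlikely with ordinary labelling. Dialysis and sucrose then remove free dye, and particle losses affect every group equally.

At binding, TIM-1 grips the lipid directly, while AXL needs Gas6 as a bridge. A thoroughly serum-free assay could therefore understate AXL. Nothing here specifies that, and keeping the medium in which AXL ordinarily doubles uptake should preserve its effect. Washing removes unbound particles, warming lets some bound ones enter, and trypsin strips most of those left outside. Each construct's unwarmed control accounts for the remainder and for autofluorescence.

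Inside the cell, acidic endosomes dim fluorescein, possibly substantially. To erase the ranking, though, each particle would have to be a third dimmer in TIM-1 cells than in AXL cells. With the same particles, cell line and short warming period, I expect broadly shared quenching that costs sensitivity without reversing the order.

After subtracting the matched unwarmed values, I would expect empty vector, AXL and TIM-1 signals of roughly 1:2:3, making TIM-1 about 1.5 times AXL. If your background subtraction also removes the corrected empty-vector uptake, the receptor-dependent increments are two units for TIM-1 and one for AXL, making TIM-1 about twice AXL.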